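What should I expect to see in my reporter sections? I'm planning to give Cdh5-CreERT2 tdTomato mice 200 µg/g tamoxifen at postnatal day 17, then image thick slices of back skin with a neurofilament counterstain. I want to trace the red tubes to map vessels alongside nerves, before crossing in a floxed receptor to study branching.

You're letting a single genetic label tell you what each structure is. Such labels are characterised against a limited range of cells, and another tissue may hold others that switch them on. The G42 mouse line marks fast-spiking neurons in neocortex, yet marks a slower population in the brain's olfactory cortex.

Skin has its own surprise, so expect two kinds of red tube. Some will be vessels. Others will be perineurium, the VE-cadherin-expressing sleeve found around nearly every bundle of more than five fibres. Tracing them all would exaggerate how closely vessels follow nerves.

Add CD31 and examine individual confocal planes. Perineurial tubes are CD31-negative and have axons inside, and neither shape nor VE-cadherin staining will distinguish them from vessels. Your later knockout will reach these cells too, and losing a receptor there can itself alter branching. Describe any nerve phenotype as a requirement in Cdh5-expressing cells until you can separate the candidates, using Krt19-CreERT for perineurium or a vascular driver confirmed to miss it.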